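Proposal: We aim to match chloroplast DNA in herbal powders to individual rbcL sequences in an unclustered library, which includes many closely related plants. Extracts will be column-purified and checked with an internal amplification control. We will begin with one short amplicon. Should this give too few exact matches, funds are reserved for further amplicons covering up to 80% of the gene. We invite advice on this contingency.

Review: PCR inhibitors are the familiar hazard in such powders, but purification and the internal control address them.

The contingency relies on a fuller, yet still incomplete, description picking out one member of a crowd. Added detail eliminates distant candidates readily. The closest ones have very few differences to find, and identification fails if any one of them differs only in what is left out.

Related plants often have very similar rbcL genes, so I suspect that the unread fifth will conceal enough differences to keep many entries tied. The applicants might exhaust their reserve and obtain shorter candidate lists where they promised single sequences.

The bacterial figures are a warning. Going from V4 to six error-free amplicons covering about 80% of 16S raises uniqueness in unclustered Greengenes only from 21% to about 40%. The plant figure must be counted separately. Please collapse exact duplicates, simulate amplification of the whole library, and calculate the fraction of entries that amplify and match no other across the sequenced bases. Repeat this as each amplicon is added, buy only those that contribute usefully, and commit to reporting the remaining ties as groups.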